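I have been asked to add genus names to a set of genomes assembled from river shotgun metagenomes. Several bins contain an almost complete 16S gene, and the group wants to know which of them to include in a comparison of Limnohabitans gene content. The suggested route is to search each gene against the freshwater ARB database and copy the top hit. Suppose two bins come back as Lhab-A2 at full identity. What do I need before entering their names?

Assembling the gene instead of amplifying it changes nothing about the label I would be borrowing. In one release of this database, Lhab-A2 takes in LimD, which is Limnohabitans, and GKS16, which is related to Polaromonas. Full identity therefore doesn't establish the genus, and I could end up describing an outsider's genes as Limnohabitans traits. Whether later releases share the problem isn't established, so I'll note ours and look at where the sequences themselves fall.

A workable route is to pool the two genes with the tribe's references and named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, then realign the whole set in MAFFT. I need those neighbours because the tree can't point to an absent genus. To check, I'll build one bootstrapped tree and see whether each gene sits with FukuN55 and PIB-25, meaning LimD, or with clones GKS16 and JEG.e1. Weak support will leave it undecided.

Both bins go into the spreadsheet today as Comamonadaceae, tribe Lhab-A2. A bin enters the comparison once its gene is firmly placed with LimD.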